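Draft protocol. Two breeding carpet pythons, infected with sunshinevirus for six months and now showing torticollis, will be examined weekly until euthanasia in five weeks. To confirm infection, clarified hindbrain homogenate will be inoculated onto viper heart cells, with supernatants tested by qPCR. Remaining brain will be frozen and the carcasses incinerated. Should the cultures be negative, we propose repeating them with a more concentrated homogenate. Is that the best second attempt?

Comments. Both attempts rely on the seat of the disease also being a store of viable agent. In chronic infections it may not be, since lesions can linger or be sustained by the host's response. Concentrating a specimen helps only if there is something in it to recover.

At this stage of sunshinevirus infection, brain lesions do not predict successful culture, though the explanation remains untested. The draft risks two negatives while burning the productive organs and missing the chance to sample shedding. Swabs, liver and kidney yield virus and should come first:

1. At each examination, collect an oral-cloacal swab into buffered saline and freeze a portion.
2. Rank each snake's swabs by qPCR, including any older ones.
3. Vortex and clarify the best, filter at 0.45 µm, and culture with antibacterial and antifungal agents.
4. At necropsy, culture pooled, homogenised and clarified liver and kidney. Freeze the surplus and fix the brain for histology.
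5. Passage weekly with uninfected controls, checking for syncytia and confirming by qPCR.
6. If both cultures fail, use another high-load swab.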